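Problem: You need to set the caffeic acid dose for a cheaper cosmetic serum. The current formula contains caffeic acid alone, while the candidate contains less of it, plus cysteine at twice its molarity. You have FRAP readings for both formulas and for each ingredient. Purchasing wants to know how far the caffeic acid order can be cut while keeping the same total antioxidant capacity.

Most people would lower the dose until the two FRAP readings match. That would cut too much. Cysteine gives little FRAP color alone, but at this ratio it can push the mixture toward five times the sum of its ingredients. The excess is assay bias and does not demonstrate better protection of skin. Deducting one or two electrons per cysteine tends to leave some of it behind.

Base the dose on CUPRAC instead. Combine 2 mL of diluted sample with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Read at 450 nm after 30 minutes.

The evidence comes from a few pure compounds, so check additivity in your serum base. Measure the ingredients separately and together at matching final concentrations, at several ratios, and calculate 100 × (mixture − sum)/sum. Expect agreement within about 5%. Then find the caffeic acid dose at which the candidate matches the current formula's CUPRAC value, and calculate the order from that dose.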